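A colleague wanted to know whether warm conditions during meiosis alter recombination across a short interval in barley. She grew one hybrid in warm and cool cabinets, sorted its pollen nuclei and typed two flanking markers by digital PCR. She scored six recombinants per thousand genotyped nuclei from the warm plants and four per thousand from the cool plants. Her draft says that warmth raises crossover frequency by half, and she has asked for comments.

Dividing six by four probably understates the fold change, while both rates overstate how often crossovers occur. Single-nucleus typing produces false recombinants, and over a short interval they can be as frequent as true ones. Adding the same error to both rates pulls their ratio toward one. If her background were two per thousand, the real change would be twofold. If it were nearly four, she would have no measurable baseline at all.

She should repeat the measurement as follows.

1. Collect pollen from both inbred parents and mix it before preparing nuclei. Neither parent can make a recombinant between these alleles, so any such call is false.
2. Replace probes that separate the alleles poorly.
3. Process warm, cool and mixed samples together at equal loading. Start with 1,000–2,000 nuclei per 26,000-partition well, and allow for only about a fifth being genotyped.
4. Divide recombinants by genotyped nuclei to obtain the warm rate w, cool rate c and background b.
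5. Calculate R = (w − b)/(c − b), and report w/c alongside it.
6. Estimate each rate's counting variance as V = p(1 − p)/n, where p is the rate and n is the number genotyped. Then Var(R) ≈ [Vw + R²Vc + (R − 1)²Vb]/(c − b)². If c cannot be distinguished from b, report the difference w − c and collect more nuclei before quoting a corrected ratio.
7. Repeat with independent plants, swapping the cabinets, and verify the cool baseline in F2 seedlings, counting two meioses each.

The loading and recovery figures come from rice, and experience varies between labs. She should check them in barley and use her own mixture's rate, since a borrowed background could badly distort such a small denominator.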